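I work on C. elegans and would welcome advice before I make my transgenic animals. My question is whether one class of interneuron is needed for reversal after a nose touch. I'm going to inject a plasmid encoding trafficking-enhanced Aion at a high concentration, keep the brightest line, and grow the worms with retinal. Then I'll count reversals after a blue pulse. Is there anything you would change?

I would drop the preference for the brightest line and add a test before the pulse. Strong expression of this opsin weakens nociceptive behaviour in fly larvae before it has been activated, and weaker expression is sufficient for inhibition by light. That is known from just one behavioural assay in one neuron pair, so in worms you should measure the baseline instead of assuming it either way.

Inject a low concentration of the Aion plasmid and keep modestly expressing lines. Prepare controls with the same co-injection marker but no Aion. Grow all of them in the dark on the same retinal plates, and pick them under dim red light.

Score nose-touch reversals blind before any blue exposure. Then activate and retest, taking the fly setting of 460 nm at 0.08 mW/cm² for 30 s as a first guess. Reset with 595 nm at 7 mW/cm² and test once more, with 30 s of darkness between stages.

A suitable line will initially reverse as often as the controls. If it reverses less, try a lower DNA dose first, and use a line with a matching baseline for your main experiment.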